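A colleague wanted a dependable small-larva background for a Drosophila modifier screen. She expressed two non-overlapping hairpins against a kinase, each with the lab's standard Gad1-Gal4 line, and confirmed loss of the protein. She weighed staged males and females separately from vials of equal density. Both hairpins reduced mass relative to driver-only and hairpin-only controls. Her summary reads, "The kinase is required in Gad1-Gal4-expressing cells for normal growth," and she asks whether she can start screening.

The summary is supported, and she can start.

Size phenotypes from nominally GABAergic drivers become misleading when agreement between VGAT-Gal4 and Gad1-Gal4 is taken to identify a shared cell type. In larvae, the usual lines mark different populations that only partly stain for GABA, and VGAT-Gal4 includes the insulin-producing cells, which regulate growth. With that driver, those cells would need their own knockdown and a Gal80 subtraction, even if insulin signalling appeared normal.

Here, both crosses use standard Gad1-Gal4, which does not label the larval insulin-producing cells. There is no knockdown in them to subtract, so building an Ilp2-LexA, LexAop-Gal80 stock would add nothing to her claim. Her agreement is between two hairpins in the same cells, and it has its ordinary meaning: an off-target effect is unlikely. The parental controls address insertion effects, and she has accounted for sex, stage and crowding. Her sentence also names exactly the cells she manipulated.

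She should choose the more consistent hairpin and set up the screen as planned, carrying the same controls in each batch.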